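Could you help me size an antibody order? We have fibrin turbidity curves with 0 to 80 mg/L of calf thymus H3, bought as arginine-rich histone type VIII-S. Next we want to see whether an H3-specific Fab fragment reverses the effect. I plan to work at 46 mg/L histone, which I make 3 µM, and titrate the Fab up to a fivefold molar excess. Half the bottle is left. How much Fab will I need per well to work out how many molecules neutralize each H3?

Curves like yours come from adding a thymus fraction named for its amino acid content. Core histones co-purify, and H4 is rich in arginine too. Type VIII-S is likely to contain mostly H4 and H2 variants, with H3 a minor part. A perfectly good Fab could therefore fail to reverse the effect, and your ratio would rest on an inflated H3 concentration.

1. Hold the order and obtain recombinant or individually purified H3. Repeat the dose curve against histone-free clots. This matters most, because no arithmetic can extract H3's effect from the mixture's curve.

2. If pure H3 has an effect, size the order from that curve. Should 3 µM prove suitable, a fivefold excess is 15 µM Fab, or 1.5 nmol per 100 µL well.

3. Record your earlier doses in mg/L of mixed core histones, and include the lot number.

4. Submit some remaining powder for tryptic LC-MS/MS. Have variants pooled by family and each shared peptide counted only once. Low H3 does not mean that the digest failed.

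5. Confirm the composition by quantitative immunoblot or 15% SDS-PAGE against purified standards, since trypsin cuts H3 into small pieces that are easily missed.

6. Only then assign molarities within the mixture, using µM = mass fraction × total mg/L ÷ kDa. Use 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. A hypothetical H3 fraction of 0.2 would turn your 3 µM into 0.6 µM.

7. Do not authenticate the bottle by matching published clots. Reported effects on turbidity and fiber width disagree for untested reasons. Use your own controls, and examine clots by electron microscopy before inferring thickness.

Only one laboratory's evidence supports the expected composition, and variation among lots and suppliers is unknown, so your own measurements take precedence.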